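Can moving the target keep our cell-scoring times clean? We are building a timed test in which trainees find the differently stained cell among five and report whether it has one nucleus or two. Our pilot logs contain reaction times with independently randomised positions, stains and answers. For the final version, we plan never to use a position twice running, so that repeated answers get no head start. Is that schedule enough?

It may not be. Priming that stays local one trial back can surface elsewhere from older answers. This is only tentatively established, so check your pilot.

Jointly estimate different-position repetition benefits at lags 1–8. Then model times using Σ R_k λ^(k−1) g(d_k), where R_k is +0.5 for repeats and −0.5 otherwise, λ is retention and d_k is target separation. Compare AIC for g constant, same-position-only and exp(−d/σ).

Trust relocation only if both immediate and older estimates exclude meaningful transfer. Otherwise, balance answer histories too. Positions revisited a few trials later also need balancing.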